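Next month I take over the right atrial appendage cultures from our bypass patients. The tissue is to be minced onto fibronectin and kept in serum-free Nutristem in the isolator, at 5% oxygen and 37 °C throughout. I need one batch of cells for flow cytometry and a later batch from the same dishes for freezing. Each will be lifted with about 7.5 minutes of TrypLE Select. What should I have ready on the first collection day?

I must recoat the dishes as soon as the flow cytometry cells are out. That means having 10 µg/mL fibronectin in saline inside the isolator before I begin. I will leave it on the culture surface for 30 minutes, exchange it for complete serum-free Nutristem and carry on growing the explants.

Just adding medium would put my freezer batch at risk. In this setup the first harvest is normal, but what follows is sparse or clumped and yields very little. I could easily blame worn-out tissue, when cells can still be emerging and then apparently slipping back into the fragments. TrypLE probably removes the coating along with the cells, though something else about isolator culture might weaken adhesion. Either way, reapplying fibronectin gives a robust second harvest.

A beautifully attached first outgrowth will not excuse me from this step. If I later see clumps or bare plastic, I will think of attachment before I think of the waste bag. I am adding fibronectin, saline and half an hour to my checklist for that day.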